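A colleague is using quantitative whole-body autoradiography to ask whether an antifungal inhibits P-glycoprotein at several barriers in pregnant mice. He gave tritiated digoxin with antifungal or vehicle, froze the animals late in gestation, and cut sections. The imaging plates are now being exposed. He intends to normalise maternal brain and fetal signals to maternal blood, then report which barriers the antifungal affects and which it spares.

The brain comparison is reasonable, but an unchanged fetal signal would not show that the placenta was spared. Slender, poorly permeable digoxin probably evades mouse placental P-glycoprotein by using gap junctions between the two syncytial layers. Imaging inherits that blind spot.

Repeat the placental arm with a steady infusion of paclitaxel, which is bulky and lipophilic, and include a known inhibitor to check sensitivity. Sample fetal and maternal plasma, measure binding by equilibrium dialysis in each group, and multiply concentrations by their unbound fractions before comparing fetal-to-maternal ratios.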